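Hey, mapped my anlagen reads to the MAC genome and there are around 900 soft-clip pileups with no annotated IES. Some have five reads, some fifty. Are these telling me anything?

Probably, yes. Anlagen contain germline DNA, so my bet is a mixture of unannotated IESs, boundaries of other eliminated DNA and some artefacts. Judge support against local depth, since five clipped reads out of ten mean much more than five out of 500.

First trim adapters, remove duplicates, and keep clips of at least 15 to 20 bases with mapping quality of 30 or more, varied read starts and matching clipped sequences. Then run vegetative MAC reads through the same steps, which is the quickest discriminator. Sites clipped just as often there suggest assembly errors or strain differences.

Among anlagen-specific sites, clips from both directions meeting at one point suggest an IES, especially at a TA in Paramecium or Euplotes. One-sided clips suggest imprecise elimination or chromosome breakage, particularly near scaffold ends. Telomeric repeats in the clips indicate telomere addition, while unusually high depth points to collapsed repeats.

Assemble the promising sites locally, with ParTIES if your IESs are TA-bounded, and check that removing each insert restores the MAC sequence. If a TA-bounded cut fails, try two deletions, since two IESs separated by a few retained bases align as one insertion and get rejected. Confirm any split with reads spanning the spacer and outer junctions. Long inserts may not assemble, so try germline contigs or PCR across a handful.

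Before all that, check the distance to the nearest annotated IES. A spike at a few bases means you are rediscovering known IESs with shifted coordinates.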